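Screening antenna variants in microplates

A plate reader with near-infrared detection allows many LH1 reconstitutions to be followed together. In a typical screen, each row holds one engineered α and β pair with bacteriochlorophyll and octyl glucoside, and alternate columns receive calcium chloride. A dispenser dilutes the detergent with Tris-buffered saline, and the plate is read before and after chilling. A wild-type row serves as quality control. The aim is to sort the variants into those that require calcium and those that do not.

The diluent can decide this classification. Weakly assembling variants may give no calcium-free signal at an ionic strength of about 0.06 M, and saline is more than twice that. They can therefore be misclassified while the more robust wild type passes quality control.

Fill the dispenser with a buffer near or below 0.02 M, calculated as I = ½Σcz² from each ion's molarity c and charge z. A suitable recipe is 4.35 g Tris base and 2.21 g Tris hydrochloride per litre, without salt or pH adjustment. Standard phosphate is unsuitable, since it reaches about 0.12 M and precipitates calcium.

Dilute the detergent stepwise from 0.9% to about 0.64%. Give each variant an unsupplemented well, a well with 5 mM CaCl₂, and a well with 15 mM NaCl to match the calcium well's ionic strength. Measure B820, chill to 4 °C, and measure LH1, expressing both relative to free pigment.

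These salt limits are provisional, so include columns of rising NaCl. Score a negative well as "not detected" at its stated ionic strength.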